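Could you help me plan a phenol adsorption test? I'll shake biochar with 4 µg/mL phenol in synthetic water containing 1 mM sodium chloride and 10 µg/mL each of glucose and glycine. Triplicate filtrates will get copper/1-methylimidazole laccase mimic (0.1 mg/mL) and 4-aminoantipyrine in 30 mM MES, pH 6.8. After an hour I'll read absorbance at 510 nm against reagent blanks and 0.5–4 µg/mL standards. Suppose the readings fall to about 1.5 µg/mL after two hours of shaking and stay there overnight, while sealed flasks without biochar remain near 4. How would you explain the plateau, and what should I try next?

Let's first ask whether the remaining 1.5 µg/mL could be false colour. The dye requires an oxidizable aromatic partner for 4-aminoantipyrine, which chloride, glucose and glycine cannot supply. Glycine can bind copper, but our biochar-free flasks contain the same mixture and read near 4, so neither added colour nor inhibition is appreciable. Those flasks also argue against evaporation or losses to glass and filters.

Could the biochar release phenolics? We would need the equivalent of 1.5 µg/mL to explain the whole residual, which is unlikely for a washed, well-carbonized char. A phenol-free biochar filtrate, read with and without a phenol spike, checks this cheaply. Biodegradation fits poorly, because we would expect the loss to continue overnight.

We can best explain the plateau as apparent adsorption equilibrium, with about 2.5 µg/mL, or 63%, removed. That needn't mean the sites are full, since adsorption and desorption can balance well below capacity. Uptake in mg/g is 2.5 divided by the biochar dose in g/L. Next we should sample earlier to resolve the kinetics, then vary dose and starting concentration to build an isotherm, keeping readings within the standards. Adding fresh biochar to the plateau filtrate should lower the phenol further.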